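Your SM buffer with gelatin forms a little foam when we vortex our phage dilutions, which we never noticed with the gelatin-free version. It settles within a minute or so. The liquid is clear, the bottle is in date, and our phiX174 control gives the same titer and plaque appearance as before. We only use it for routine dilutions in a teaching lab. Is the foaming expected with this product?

Yes, a little foam is expected. Gelatin is a protein that collects at the surface of bubbles and helps them last longer, whereas bubbles in the gelatin-free buffer burst almost immediately. Even the small amount in standard SM buffer, typically 0.01%, is enough to make the difference visible. It is there to stabilize the phage and reduce losses to tube walls, which is especially useful in very dilute samples.

Foam that settles within a minute, clear liquid and an unchanged phiX174 titer all indicate that the buffer is working as it should. You can keep using the bottle for your routine dilutions with no extra checks.

The only practical nuisance is that students may draw bubbles into a tip and transfer too little liquid. A few habits help with that:

- Vortex for just two or three seconds at moderate speed, which is plenty for a small dilution tube. Flicking or inverting a capped tube several times also works and makes less foam.
- Put the tip below any bubbles, draw up slowly, and check that there is no air gap before transferring.
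- If foam gets into the cap of a microcentrifuge tube, give it a brief spin before opening, which keeps droplets off gloves and neighboring tubes.

There is no need to wait for every bubble to disappear before making the next dilution. It may be worth adding a line to the class handout saying that slight foaming is normal, so students don't mistake it for detergent or contamination.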